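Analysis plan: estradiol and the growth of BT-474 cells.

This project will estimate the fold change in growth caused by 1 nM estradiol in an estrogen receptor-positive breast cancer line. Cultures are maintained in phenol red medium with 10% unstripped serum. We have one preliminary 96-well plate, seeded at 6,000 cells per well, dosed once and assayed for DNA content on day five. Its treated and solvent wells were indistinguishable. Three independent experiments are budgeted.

Most people would first raise the dose or add hormone daily. We will do neither, because both retain the conditioned medium that can conceal stimulation. Nor will we interpret the preliminary plate as receptor saturation, since background estradiol is only about 7 pM.

The primary condition will be 1,000 cells per 100 µL with complete daily replacement. Following overnight attachment, and every 24 hours thereafter, all old medium will be withdrawn and immediately replaced with 100 µL of warmed, freshly prepared estradiol or solvent-matched medium.

The outcome will be (treated − blank)/(vehicle − blank), calculated within each experiment. Vehicle values will never be pooled across schedules or densities, because replacement itself tends to slow control growth. Wells will be inspected for aspiration losses.

The approach rests on one laboratory's work and is unvalidated for five-day DNA assays. A pilot will therefore cross 1,000 and 3,000 cells per well with replaced and unchanged medium, with readings on days three and five and confirmatory counts. We will fix the final conditions according to which sustain stimulation in subconfluent wells.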